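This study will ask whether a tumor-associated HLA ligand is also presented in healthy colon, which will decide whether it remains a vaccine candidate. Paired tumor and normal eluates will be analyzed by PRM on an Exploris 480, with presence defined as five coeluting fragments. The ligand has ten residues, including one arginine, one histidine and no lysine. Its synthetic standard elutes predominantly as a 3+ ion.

An ion whose charge exceeds its Arg, Lys and His count can fragment best in the mid-teens, so the default NCE of 30 could make healthy tissue look falsely negative. We will provisionally use 16. Requiring five fragments will not raise this estimate, since several can already be abundant there. The 2+ optimum may lie about ten units higher, but that expectation is tentative. Before analyzing tissue, we will sweep both charges of the standard from 4 to 42 and fix the energies that maximize the fifth strongest fragment's absolute intensity.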